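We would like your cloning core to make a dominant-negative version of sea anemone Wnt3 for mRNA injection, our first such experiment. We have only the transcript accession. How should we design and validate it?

We'd start with a C-terminal truncation modeled on dominant-negative Xenopus Wnt8, though the best endpoint may differ in anemone. The accession and species are enough to begin.

1. Confirm the coding sequence is complete, align it with the frog construct, and synthesize two or three nearby truncations retaining the signal peptide, plus full-length Wnt3. Include the aligned stop and one about 12 residues earlier, since small shifts can raise or lower potency.
2. Clone into pCS2+, sequence, and make capped mRNA. Copies tagged just after the signal peptide let you compare protein levels without altering the cut end.
3. Inject zygotes at roughly 50, 150 and 400 ng/µl with fluorescent dextran, alongside GFP mRNA controls.
4. Choose a truncation that accumulates well and reduces oral markers, such as brachyury, then look for rescue by full-length Wnt3 or GSK3 inhibition.

These constructs can inhibit several Wnts, so compare with shRNA knockdown, which is also the better choice if you need Wnt3 specificity.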